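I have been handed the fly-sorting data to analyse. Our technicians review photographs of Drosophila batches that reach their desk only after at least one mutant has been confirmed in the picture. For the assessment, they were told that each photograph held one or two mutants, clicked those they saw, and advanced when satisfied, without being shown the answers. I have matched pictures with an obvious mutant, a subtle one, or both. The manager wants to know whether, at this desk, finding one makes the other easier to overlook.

Data like these come from people deciding when to stop looking. Without feedback, a promised target keeps them going until their first find, lifting single-target accuracy and hence the measured second-target deficit. That would mislead me if the promise existed only in the assessment.

But every photograph at this desk really contains a mutant, so that persistence belongs in my baseline. I will keep the instructions and compute, per technician, P(obvious found alone) × P(subtle found alone) − P(both found). I will report the components and wording, and describe the estimate as specific to this job.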